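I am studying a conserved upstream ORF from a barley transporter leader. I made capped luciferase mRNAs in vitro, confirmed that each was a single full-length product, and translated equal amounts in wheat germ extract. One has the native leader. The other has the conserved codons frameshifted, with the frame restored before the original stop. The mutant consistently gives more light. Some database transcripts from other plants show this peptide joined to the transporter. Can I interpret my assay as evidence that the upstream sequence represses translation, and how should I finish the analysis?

Yes, subject to the usual reporter controls. Joined database entries matter when you are deciding from homologs whether a uORF is really a piece of the main protein. Splicing can produce both arrangements from one gene, and even true regulators may look fused in around a quarter of homologous transcripts. That decision calls for comparing the fused share with that of established regulators.

You supplied finished RNA to a translation extract that does not splice it. Each construct has a known leader with the uORF stop in place, so fused splice variants cannot account for the difference. You can analyze the experiment directly.

1. Verify both templates by sequencing. The uORF start, its surrounding bases, its stop and the distance to luciferase should match. Make sure the shifted segment introduces no premature stop or new ATG.
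2. Use independently prepared batches of RNA, capped in the same way, and choose an RNA dose and incubation time within the linear range.
3. Add the same amount of a second reporter mRNA to every reaction. Subtract background, then divide your luciferase signal by the control signal.
4. Measure both RNAs after incubation, for example by RT-qPCR, and divide test RNA by control RNA. This checks for unequal decay.
5. Divide normalized activity by normalized RNA for each reaction. Compare mutant with native, and report the variation among independent preparations.

If the mutant remains higher, you have support for sequence-dependent repression in this extract. A synonymous version that preserves the peptide helps distinguish a peptide effect from an effect of the RNA sequence. If the difference disappears, regulation is still possible, since the extract may lack a necessary metabolite.

State the conclusion for the leader you tested. Which isoforms barley makes in a particular tissue is a separate question, and the answer does not alter this comparison.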